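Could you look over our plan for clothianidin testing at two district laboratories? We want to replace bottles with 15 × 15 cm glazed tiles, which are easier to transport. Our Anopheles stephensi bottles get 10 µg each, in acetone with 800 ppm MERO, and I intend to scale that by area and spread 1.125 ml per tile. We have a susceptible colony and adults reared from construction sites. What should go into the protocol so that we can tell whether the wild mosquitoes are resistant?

Your tiles need their own adjuvant level and dose. Scaling by area gives 0.357 mg/m², which at 800 ppm MERO will probably leave almost all your susceptible mosquitoes alive. That conversion suits insecticides in plain acetone, whereas those requiring MERO can lose roughly 10 to 200 times their potency on tiles.

1. Settle MERO first. Start at 2000 ppm in acetone and check survival on tiles coated with that alone. Moving up from 800 ppm can improve clothianidin's potency by tens of times on tiles, against a few times in bottles, so changing it later would invalidate your calibration.

2. Prepare clothianidin at 10 mg/ml in this diluent and make seven successive fivefold dilutions with the same diluent. Surface dose is concentration × volume ÷ area, or 50 times the concentration on your tiles. The series therefore spans 500 to about 0.006 mg/m².

3. Dry the tiles for one hour, expose the susceptible colony for 30 minutes, and score at 24 hours. Look for 50% mortality around 1 mg/m², which is still above the bottle dose. That estimate has little evidence behind it, so run the whole range.

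4. Add doses where mortality climbs. Repeat with independently coated batches and confirm a plateau near 100%, because performance can be erratic.

5. Fit the curve and double the LC99.9, the dose estimated to kill 99.9%. This is your provisional discriminating dose. Divide it by 50 for the coating concentration in mg/ml, and fix MERO, volume and timings at both laboratories.

6. Test wild mosquitoes alongside standard bottles, including the colony in both formats, since bottles can also underperform. If colony mosquitoes survive, investigate the assay. Topical application bypasses the surface and helps separate poor delivery from resistance.

No tile discriminating dose is validated, so base formal reports on the standard assays.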